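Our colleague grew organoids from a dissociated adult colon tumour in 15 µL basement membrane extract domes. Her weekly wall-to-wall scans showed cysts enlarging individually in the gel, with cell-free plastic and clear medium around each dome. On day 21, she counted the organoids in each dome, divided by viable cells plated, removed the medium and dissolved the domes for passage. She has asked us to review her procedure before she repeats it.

Start by confirming where the organoids grew, which her scans already settle. They enlarged within the gel, and the surrounding plastic and medium held no cells. Her dome count and dome harvest are therefore sound.

Those methods become unreliable when cells migrate out of the matrix. In adult pheochromocytoma cultures, for example, organoids can develop on the surrounding floor from about two weeks, while a network inside draws together into a dense cluster that passes for an organoid. Anyone working only with the dome might then count and collect the wrong material. Her images cover the area where such growth would appear, right up to harvest, and it is empty. Her cysts also grew individually, so there is no contracted mass to exclude.

She can repeat the procedure as it stands. She should keep the same size threshold, count each cyst once through the gel's depth, and report organoids per viable cell plated at day 21. Extra floor rinses and a separate outside tally would add nothing for this culture.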